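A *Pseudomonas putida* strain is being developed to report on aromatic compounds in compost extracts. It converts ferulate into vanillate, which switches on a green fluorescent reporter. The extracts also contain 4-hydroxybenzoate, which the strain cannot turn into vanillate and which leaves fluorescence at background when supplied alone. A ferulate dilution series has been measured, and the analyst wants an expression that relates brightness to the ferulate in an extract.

Measure cells given neither compound, ferulate (A), 4-hydroxybenzoate (B) and both before applying that calibration. The reason follows from how brightness arises.

Let background be F_none, and let ferulate add a signal S that depends on uptake, conversion and reporter expression. Then F_A = F_none + S. Compound B might add its own signal b, and it might also scale those processes by a factor E:

F_B = F_none + b

F_AB = F_none + b + E × S

E is missing from the expression for B alone, so a dark B-only culture says nothing about it. Subtracting and dividing gives:

E = (F_AB − F_B)/(F_A − F_none).

Estimate E from per-cell means at unsaturated doses. If biological replicates agree with 1, independence is reasonable at those doses. If E exceeds 1, the calibration overstates ferulate. Titrate B downward, delete any suspected linking enzyme, repeat the four conditions and recalibrate.

Such scaling occurs in *Corynebacterium glutamicum* ΔcatB, where quinate cannot become muconate yet amplifies the muconate response to benzoate unless qsuB is deleted. That evidence is narrow, and your host may show no effect or suppression.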